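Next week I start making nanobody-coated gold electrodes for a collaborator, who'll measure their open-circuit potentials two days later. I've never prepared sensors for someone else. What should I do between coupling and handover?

After coupling, rinse well with PBS, quench any remaining reactive groups (1 M ethanolamine, pH 8.5, for 10 minutes if you used EDC/NHS), and block with 1% BSA for 30 to 60 minutes, unless albumin interferes with their assay.

Even blocked controls can shift in potential on contact with protein, which buffer blanks won't reveal, so test a spare with unrelated protein. If it shifts, try conditioning all electrodes overnight at 4 °C in 10 nM lysozyme in PBS, if their assay allows. This may not suit every surface, so recheck control stability and target response on spares.

Rinse again and store the electrodes submerged in sterile-filtered PBS at 4 °C, individually, with contacts dry and nothing touching the gold. Two days is normally fine. Avoid drying, freezing and azide, which can shift the potential.

Agree on buffer and connectors beforehand, and include spares, irrelevant-nanobody controls and a note of the chemistry and dates. Ask your collaborator to equilibrate them in measuring buffer at room temperature for 30 to 60 minutes. If you can, keep two to test that same day, to distinguish preparation problems from transport damage.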